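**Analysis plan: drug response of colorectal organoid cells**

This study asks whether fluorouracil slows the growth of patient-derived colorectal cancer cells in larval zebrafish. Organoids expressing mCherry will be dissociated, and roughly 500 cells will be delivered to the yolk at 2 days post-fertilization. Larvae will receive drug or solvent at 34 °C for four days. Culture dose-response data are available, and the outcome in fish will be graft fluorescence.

**Rationale.** A terminal comparison alone cannot distinguish inhibited growth from accelerated loss. Untreated yolk grafts may enlarge, hold steady, or regress, even when the cells grow readily at other sites. Mouse melanoma can also expand and then fall sharply at 5 to 6 days post-fertilization, possibly through host immunity. Findings are inconsistent across laboratories, so we will establish our own curve.

**Preliminary stage.** Untreated yolk and perivitelline grafts from one preparation will be held at the same temperature and imaged every 24 hours. Plots will show both larval age and time since injection. If only perivitelline grafts expand, the study will move there.

**Measurement.** Burden, B, will equal projected area times mean intensity, totaled across lesions and validated against known cell inputs.

**Endpoints.** If preliminary curves peak, that day will be specified before treatment begins, and arms will be compared on B(peak)/B(0) and B(final)/B(peak). Otherwise, the endpoint will be B(final)/B(0). Distant foci will be counted independently.

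**Contingency.** A fall in untreated burden will prompt a comparison of tolerated dexamethasone with vehicle.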